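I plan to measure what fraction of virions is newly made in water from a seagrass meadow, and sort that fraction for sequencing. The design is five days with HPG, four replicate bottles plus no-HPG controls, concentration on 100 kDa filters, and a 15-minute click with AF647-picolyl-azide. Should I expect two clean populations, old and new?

Best answer: You are classifying particles whose signal is scarcely above what the detector reports for nothing at all. In that range, underlabeled positives get counted as negatives. A new virion carries little dye, so after 15 minutes you may see a single smear and calculate too low a new fraction. All four replicates could agree on that underestimate.

Despite the speed of picolyl azides, begin with six hours, no oxygen and only 0.1 µM dye. This can brighten virions and also lower background, the latter for reasons still unknown, and the DNA remains suitable for sequencing.

Bubble your solutions with argon and add fresh cocktail to reach 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine. Use a closed, almost full tube in the dark at room temperature. Wash out the reagents, then draw your gate from controls clicked for equally long.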